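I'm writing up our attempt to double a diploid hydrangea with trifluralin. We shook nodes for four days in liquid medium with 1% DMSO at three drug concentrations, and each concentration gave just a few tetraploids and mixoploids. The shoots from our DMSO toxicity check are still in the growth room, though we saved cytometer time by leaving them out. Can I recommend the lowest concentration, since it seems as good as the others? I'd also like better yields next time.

Put those DMSO shoots through the cytometer before recommending anything. A low, flat response is also what you would see if the handling had produced your polyploids. Solvent and shaking can do that without trifluralin, although it is unclear how widely this occurs across species.

Confirm that the toxicity group had the same timing, agitation and transfers. Then sample one shoot per surviving node, exactly as before, and test some stock shoots for mixoploidy. For each concentration, take tetraploids per starting node, subtract the DMSO value, and give a confidence interval and a Fisher's exact test. Claim an effect only where the drug clearly comes out ahead.

A small, entirely diploid control will not settle the matter. With no polyploids in n shoots, the background could still be about 3/n, so ruling out 5% takes around 60.

For better yields, pilot ten weeks on solid medium with 5 µM trifluralin and about 0.04% solvent, beside its own drug-free control. Those settings may need adjusting for hydrangea. Keep any stable tetraploids, which are useful whatever their origin.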